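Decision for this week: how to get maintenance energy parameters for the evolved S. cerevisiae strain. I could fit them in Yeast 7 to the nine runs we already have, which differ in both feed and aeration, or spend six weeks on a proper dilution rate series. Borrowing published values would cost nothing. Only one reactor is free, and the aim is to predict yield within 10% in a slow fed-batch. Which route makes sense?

I'd fit the nine runs first, starting from published values.

1. Set the bounds of r_1117 to (0, 0) for both fitting and prediction. This unsupported mitochondrial aspartate transport reaction allows a loop that inflates growth at high glucose-to-oxygen ratios, which tuning maintenance cannot repair.
2. Keep carbon-limited, fully respiratory runs with carbon balances closing within about 5%, since aeration effects can masquerade as maintenance.
3. Fix the P/O ratio and biomass composition, constrain measured rates, including glucose and oxygen uptake, and maximize ATP hydrolysis. Plot that against growth rate, with existing maintenance terms zeroed. The slope gives growth-associated maintenance and the intercept non-growth maintenance.
4. Propagate the uncertainty to your fed-batch yield, and check by leaving out each run in turn.

If predictions hold comfortably within 10%, confirm with one chemostat near your slowest intended growth rate (about a week of feeding at 0.03 per hour). If few runs qualify or their growth rates cluster, run three dilution rates instead. Published values alone are risky because maintenance matters most during slow growth.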